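Does a vial still contain what its label says? During weeks of crystallisation in ethanol and water, an aromatic trifluoromethyl group can turn into a carboxylic acid. This seems unusual, and its mechanism is unsettled, but a chemist who trusts the original formula may fit the wrong molecule to the X-ray data.

The general point is that a label records what was put away. Reactions and rearrangements can continue afterwards, leaving less of that form and more of its successors. Apply this to the following exercise.

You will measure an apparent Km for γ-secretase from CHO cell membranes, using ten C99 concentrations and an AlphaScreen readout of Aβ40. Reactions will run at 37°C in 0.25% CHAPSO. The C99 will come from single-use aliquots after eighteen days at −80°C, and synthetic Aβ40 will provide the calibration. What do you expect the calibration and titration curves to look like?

The solution starts from the eighteen days, which correspond to the chemist's weeks of crystal growth. The substrate may no longer be as it was prepared, although nothing implies the same chemistry. How this shows up has to be learned from the assay itself. Expect a linear calibration and a strong plateau, but low-substrate points that may scatter, lag or rise in steps. The likely explanation is aggregation of Aβ, possibly with C99, which brings beads together and overstates scarce product. The fitted Km could be wrong in either direction.

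A full answer also amends the plan. Use C99 immediately after purification, since the artifact worsens beyond a week and even shorter storage is not proven safe. Synthetic standards miss the problem, so validate with real reactions. Dilute low-substrate samples two-, four- and eightfold, staying within the linear range and matching C99 in the standards. Multiply each result by its dilution factor, and fit only where these values agree within replicate error.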